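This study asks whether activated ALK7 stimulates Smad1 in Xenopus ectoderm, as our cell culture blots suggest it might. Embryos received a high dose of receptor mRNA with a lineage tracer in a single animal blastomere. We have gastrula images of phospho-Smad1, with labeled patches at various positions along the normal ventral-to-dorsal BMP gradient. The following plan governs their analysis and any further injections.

The primary outcome will be nuclear intensity in each patch minus that in position-matched unlabeled cells. This difference equals direct ALK7 output minus endogenous signal lost, so it cannot be read simply as ALK7 activity. Overexpressed ALK7 may sequester activin type II receptors that BMP signaling also uses, a cost that quiet cultures conceal.

1. We will analyze ventral patches for loss and dorsal patches for gain, stage by stage. Unlabeled ventral cells will validate staining, and BMP receptor knockdown will define loss.

2. Any decrease will trigger our main test, co-injection of Acvr2b mRNA, with Acvr2b alone as a control. Titration predicts recovery, which may overshoot. Enhanced ALK7 activity could look the same, so recovery will count as support only.

3. We will deplete Smad2, a preferred substrate, with and without ALK7 to uncover direct output, then add BMP receptor knockdown to test its independence.

4. We will check lower mRNA doses, where suppression should weaken, and deplete endogenous ALK7 before proposing any normal inhibitory role.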